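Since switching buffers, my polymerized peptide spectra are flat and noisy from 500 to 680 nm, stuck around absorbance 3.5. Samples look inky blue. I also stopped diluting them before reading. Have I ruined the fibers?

Your fibers are almost certainly fine. Inky blue means they polymerized, and at absorbance 3.5 only about 0.03% of the light reaches the detector, so the peaks flatten into noise.

1. Dilute an aliquot tenfold in the new buffer and blank against that buffer. Aim for a maximum below 1, diluting further if needed.
2. Look for the usual blue-phase peak near 640 nm and shoulder near 590 nm. Diluting twofold again should halve both.
3. If dilution shifts the color or the sample is gelled, read it undiluted in a 0.1 mm demountable cell.

If the diluted sample is cloudy or reads high at 800 nm, the new buffer may be bundling the fibers. Compare with an aliquot diluted in the old buffer, and lower the salt if that one is clearer.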